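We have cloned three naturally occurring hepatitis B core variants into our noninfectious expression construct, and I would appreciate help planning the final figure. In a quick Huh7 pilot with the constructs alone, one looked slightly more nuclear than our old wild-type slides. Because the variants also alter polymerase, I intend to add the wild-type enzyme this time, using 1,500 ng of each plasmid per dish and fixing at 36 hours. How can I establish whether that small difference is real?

Your DNA split is the most important thing to change. Added polymerase tends to retain core outside the nucleus, and a slight phenotype is probably the easiest kind to lose at 1:1.

1. Use less than one part polymerase plasmid to five parts core plasmid. With 3,000 ng in total, stay under 500 ng. Start all dishes at 375 ng plus 2,625 ng.
2. Since that boundary is not firmly measured, test 0, 90, 190 and 375 ng against a fixed amount of a nuclear mutant, filling with empty vector. Choose a lower dose if nuclear staining declines.
3. Retire the old slides. Wild type can look nuclear early or at low expression, so survey a few doses and times, then run it alongside the variants under identical conditions with the same antibody. Compare expression by Western blot.
4. Score roughly 500 positive cells per coded sample as nuclear, cytoplasmic or mixed, with and without polymerase, in three independent transfections.

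Believe the difference if its direction holds across conditions. Seek confirmation by fractionation, although it may miss a small shift.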